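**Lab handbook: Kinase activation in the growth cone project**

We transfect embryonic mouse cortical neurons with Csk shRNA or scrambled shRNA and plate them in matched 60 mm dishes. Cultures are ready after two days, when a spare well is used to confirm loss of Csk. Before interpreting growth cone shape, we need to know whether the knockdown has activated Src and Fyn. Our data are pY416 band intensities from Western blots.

A whole-lysate pY416 band arises from kinase throughout the neuron. Csk works mainly at the plasma membrane, so unaffected internal kinase probably dilutes the knockdown response until it barely shows. Measure the surface-associated pool as follows.

1. Rock paired, intact cultures in PBS with 0.5 mg/mL sulfo-NHS-biotin for 30 minutes at 4°C. The reagent stays outside and labels only surface proteins.
2. Wash twice with 50 mM glycine in PBS, so that leftover reagent cannot label the cell contents.
3. Scrape into 20 mM Tris pH 7.5, 150 mM NaCl and 1% Triton X-100 with EDTA-free protease and phosphatase inhibitors. **Never lyse in SDS.** The kinases carry no biotin and must stay attached to proteins that do.
4. Keep on ice for one hour, sonicate, and clear at 5,000 × g for five minutes at 4°C. Save some supernatant as the input reference.
5. Mix the rest with streptavidin-Sepharose for one hour at 4°C. Wash thoroughly in 50 mM Tris, 150 mM NaCl and 2 M urea to reduce background.
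6. Boil beads and inputs for five minutes in SDS sample buffer with 100 mM DTT. Blot for pY416 on one membrane, using constant proportions and unsaturated loads so that bands are comparable.
7. Calculate R = pull-down pY416 / input pY416. Divide each knockdown R by its control R, and compare these values with one by a one-sample t test. Report both signals too, since cell-wide activation can leave R unchanged.
8. Check background with a no-biotin dish, leakage with a cytosolic marker, capture with a streptavidin blot, and recruitment with total Src and Fyn. Do not normalize to L1-CAM or N-cadherin, whose surface levels can rise with activation.

The assay misses kinase that detaches and cannot separate Src from Fyn phosphorylation. Its supporting evidence is narrow, so run a pilot to check the response and choose replicate numbers.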